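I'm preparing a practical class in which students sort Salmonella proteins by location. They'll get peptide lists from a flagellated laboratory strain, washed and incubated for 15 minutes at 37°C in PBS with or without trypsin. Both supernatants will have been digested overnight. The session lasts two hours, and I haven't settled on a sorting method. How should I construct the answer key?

With paired lists like these, it's tempting to cross out the shared entries and attribute the rest to the enzyme's intended action. But the cells are alive during treatment, and anything it does to the shedding or collection of other material also ends up in the remainder.

Your students will probably meet FlgM there. Although it's a soluble exported regulator, it often appears only in the shaved sample, and the reason hasn't been worked out. A key made by crossing out would reward calling it a surface protein, and penalise anyone who looked it up.

Build the key from known biology first, with columns for surface-anchored, secreted and cytoplasmic proteins. Have students use ribosomal proteins and elongation factor Tu to assess lysis in each list, and only then compare treatments. Give full marks for describing FlgM as "secreted, with protease-dependent recovery". Give an extra mark for explaining that absence from even an overnight-digested control proves neither that a protein sits on the surface nor that untreated cells secrete none.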